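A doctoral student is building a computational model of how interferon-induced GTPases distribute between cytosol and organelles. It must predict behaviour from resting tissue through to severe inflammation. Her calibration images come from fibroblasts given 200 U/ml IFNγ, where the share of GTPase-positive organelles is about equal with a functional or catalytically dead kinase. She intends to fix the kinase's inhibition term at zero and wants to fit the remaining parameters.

**How do her calibration numbers come about?**

Interferon sets the GTPase supply, some of that supply binds membranes, and an organelle is called positive once it crosses a detection limit. Plentiful supply may overwhelm the kinase, while even a large loss can leave an organelle above that limit. Equal shares therefore cannot establish a zero term.

**What should she collect before fitting?**

Above all, she needs brightness measurements near the onset of induction. She should span 0.1–200 U/ml in roughly threefold steps, including untreated cells, with functional kinase, dead kinase and vector at matched GTPase expression. For 20–40 independently marked organelles per condition, she measures intensity above background at fixed, unsaturated exposure. Each experiment then yields an inhibition estimate at each dose: 1 − (functional mean / control mean).

**How does this change the model?**

If inhibition appears at low doses and wanes at high ones, a zero term would overpredict loading in mildly stimulated tissue. She should fit the dose dependence, treating limited kinase capacity as a hypothesis. Zero is defensible if confidence intervals stay close to it throughout.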